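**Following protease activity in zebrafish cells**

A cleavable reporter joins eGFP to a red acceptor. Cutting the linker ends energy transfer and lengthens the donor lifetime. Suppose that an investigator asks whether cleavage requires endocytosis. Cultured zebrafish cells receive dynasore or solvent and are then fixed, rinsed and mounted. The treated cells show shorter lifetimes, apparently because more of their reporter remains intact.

That interpretation requires excluding light from the inhibitor. Dynasore fluoresces broadly, can withstand even permeabilisation and borohydride, and may disperse through the mounting medium. Its rapid decay imitates efficient transfer. Normalising to treated donor-only cells is unreliable because their proportion of drug photons differs.

Interference may vary by protocol, so first compare fully processed drug and solvent blanks: no cells, untransfected cells and donor-only cells. Examine both channels before background subtraction. Then measure acceptor anisotropy using polarised donor excitation. Transfer lowers it, so a rise suggests immobilised dye. Appreciable contamination calls for another way of inhibiting dynamin.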